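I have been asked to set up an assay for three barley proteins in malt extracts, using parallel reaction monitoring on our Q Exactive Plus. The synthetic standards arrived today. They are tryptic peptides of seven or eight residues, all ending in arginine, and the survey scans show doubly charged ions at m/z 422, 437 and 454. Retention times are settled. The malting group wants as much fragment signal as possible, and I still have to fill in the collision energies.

My habit would be to bracket a normalized collision energy (NCE) of 27. For the middle peptide, that converts to a direct collision energy (CE) of 27 × (437 ÷ 500) × 0.9, or about 21. But short, doubly charged, arginine-terminated peptides like these usually do best at 10-12, about half that. Their mobile proton probably makes cleavage so easy that extra energy just destroys useful fragments. Even dropping a few units would leave me too high.

So I will switch to direct CE, begin at the instrument minimum of 10, and add 2 per injection until signal clearly falls. I will plot the areas of about ten strong fragments, singly and summed. I should not expect a hump. If a curve only declines, I will record its maximum as lying at the instrument limit.

Next I need to find a clean quantifier in malt digest and choose CE from that ion's curve, keeping the qualifiers measurable. The guidance rests on few peptides, so I will check my final settings against NCE 27 in triplicate.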